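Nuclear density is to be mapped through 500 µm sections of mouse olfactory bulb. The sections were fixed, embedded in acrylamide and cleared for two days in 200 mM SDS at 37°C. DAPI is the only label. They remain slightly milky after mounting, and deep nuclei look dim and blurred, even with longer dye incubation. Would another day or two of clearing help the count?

Signal at depth z is approximately S(z) = B(z) × T(z), where B is bound label and T is light transmission. Clearing raises T. With antibodies, it can also lower deep B by day three, probably by damaging epitopes, although labs' results vary and each antibody needs its own depth check.

Here the label is DAPI, which binds DNA and needs no epitope. B is therefore roughly constant, and S follows T. Continue clearing until transparent, wash, restain, and confirm that the deepest nuclei are sharp enough to count.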